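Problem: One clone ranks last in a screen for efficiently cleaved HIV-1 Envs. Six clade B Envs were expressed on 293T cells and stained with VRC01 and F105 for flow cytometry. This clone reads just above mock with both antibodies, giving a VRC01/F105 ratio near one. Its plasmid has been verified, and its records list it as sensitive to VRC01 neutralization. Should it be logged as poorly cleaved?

Both signals are near background, so their ratio cannot report cleavage. Glycan shielding can leave an abundant, cleaved Env barely stained by VRC01, even when VRC01 neutralizes its pseudovirus. Restain with 2G12 and PGT121, which measure expression outside the CD4 binding site. Subtract mock, then divide PGT151 and F105 fluorescence separately by a marker that binds this clone. Compare with cleaved and uncleaved controls normalized to that marker. Strong PGT151 with weak F105 means keep the clone for confirmation by blot. Strong F105 means drop it. If it is expressed but binds neither, log it as unresolved.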